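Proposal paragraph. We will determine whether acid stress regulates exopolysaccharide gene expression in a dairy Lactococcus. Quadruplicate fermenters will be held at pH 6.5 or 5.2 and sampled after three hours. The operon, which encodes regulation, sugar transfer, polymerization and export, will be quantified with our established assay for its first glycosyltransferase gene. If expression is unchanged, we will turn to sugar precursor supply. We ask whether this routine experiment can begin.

Review. The proposal would close a whole line of inquiry on the word of one representative, without showing that it is representative. A common promoter gives genes a common starting point, but their final RNA levels may also reflect additional promoters, incomplete read-through and local decay. Stress could therefore change the balance among them.

The glycosyltransferase might hold steady while polymerization or export transcripts fall. The authors would then reject regulation of the operon and spend their effort on precursors. I raise this as a suspicion only. Divergence within a biosynthetic operon can accompany nitrogen starvation in cyanobacteria, but its cause is unproven and it may not extend to acid-stressed lactococci.

I recommend revising first. Because co-transcribed genes can respond in opposite directions or not at all, the established assay supports a statement about one glycosyltransferase. For an operon this long, RNA-seq with separate counts for every gene is a practical replacement. Both sets of fermenters should be sampled through the onset of stress and after a return to pH 6.5, with growth rate and polysaccharide per cell measured at each point.

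The authors should set aside transcript regulation only if the intervals for all genes exclude a meaningful change. They can return to their single assay once it is shown to track the other genes in this strain under acid stress.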